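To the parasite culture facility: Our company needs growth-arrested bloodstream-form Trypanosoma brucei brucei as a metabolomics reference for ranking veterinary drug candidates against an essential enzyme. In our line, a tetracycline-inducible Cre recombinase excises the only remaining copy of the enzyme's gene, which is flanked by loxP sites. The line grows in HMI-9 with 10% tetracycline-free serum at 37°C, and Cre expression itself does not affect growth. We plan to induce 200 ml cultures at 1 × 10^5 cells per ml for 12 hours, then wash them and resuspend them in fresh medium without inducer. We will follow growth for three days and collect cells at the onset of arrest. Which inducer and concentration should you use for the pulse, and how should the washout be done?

The usual choice would be tetracycline at 1 µg/ml, so let's see whether anything here argues against it.

Would we need doxycycline's greater stability? Over only 12 hours, fresh tetracycline should last well enough. Would a lower dose wash out more cleanly? That would matter if we needed to reverse the phenotype, but excision is permanent, and lingering Cre does not affect growth. Underinduction is the worse error, because cells that keep the gene could overtake the culture.

Could the inducer distort the metabolome? Tetracyclines can affect mitochondrial translation, and normal growth does not prove normal metabolism. However, this dose is well tolerated by bloodstream forms, the exposure is brief, and we harvest after washing and enzyme depletion. Tetracycline-free serum takes care of unintended induction beforehand.

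Could we mistake another kind of arrest for the one we want? With a doubling time near six hours, the pulse takes us to 1 × 10^5 × 2 × 2 = 4 × 10^5 cells per ml. Two more doublings give 1.6 × 10^6, approaching saturation, possibly before the enzyme runs out. Crowding could then contaminate our reference, so the resuspension density matters more than the last trace of inducer.

We should pulse with fresh tetracycline at 1 µg/ml, protected from light. At 12 hours, we spin at about 1,000 × g for ten minutes, wash twice in 50 ml of warm HMI-9 with tetracycline-free serum, and resuspend in fresh flasks at 1 × 10^5 per ml. We then dilute as needed to stay below 1 × 10^6.

As precautions, we should confirm gene loss by quantitative PCR at harvest and give the same pulse and washes to a Cre line without the floxed gene, collected at matching density. We can be fairly confident of efficient excision followed by arrest, although its timing will depend on the enzyme's turnover.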